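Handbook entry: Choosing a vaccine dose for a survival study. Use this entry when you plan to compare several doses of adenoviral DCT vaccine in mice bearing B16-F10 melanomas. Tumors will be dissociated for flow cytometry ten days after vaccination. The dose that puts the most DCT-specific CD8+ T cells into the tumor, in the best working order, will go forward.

1. Collect blood, spleen and perfused tumor from each mouse, because judging tumor cells requires a comparison.
2. Divide every sample into tetramer, peptide and no-peptide aliquots. Tetramer finds fewer cells than IFN-γ staining in these tumors, so it would understate the response if used alone.
3. Stimulate with 1 µg/mL DCT peptide for five hours, adding brefeldin A after one hour. Include tenfold dilutions to measure sensitivity.
4. Keep CD3-low and CD8-low events, since responders can be dim, and subtract the no-peptide background.
5. Tabulate both counts for each dose. IFN-γ staining narrows the shortfall without giving a true total.
6. Do not divide the IFN-γ count by the tetramer count. The tumor responders are impaired, and the undersized denominator makes them look healthy.
7. Compare IFN-γ intensity, TNF-α and CD107a among IFN-γ-positive cells across tissues. Normalize each titration to its own 1 µg/mL response and confirm a plateau.
8. Advance the dose that best combines high counts with sensitivity, cytokine output and degranulation approaching those of splenic responders.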